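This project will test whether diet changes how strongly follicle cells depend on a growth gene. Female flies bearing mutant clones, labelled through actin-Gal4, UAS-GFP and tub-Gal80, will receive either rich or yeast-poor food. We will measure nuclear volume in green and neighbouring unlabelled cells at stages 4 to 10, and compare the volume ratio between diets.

Pooling all green cells could understate the growth defect and distort the dietary comparison, because non-mutant cells can express GFP from stage 6, probably when Gal4 overwhelms Gal80. Our primary analysis will therefore compare stage-matched chambers before stage 6. As this boundary is weakly documented, controls lacking FLP will check it on each diet. Later stages will require clones identified by loss of ubiquitin-driven nuclear RFP. Since handling damage can mimic that loss, we will dissect with needles, fix before pipetting, verify twin spots and examine identically treated ovaries incapable of forming clones.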